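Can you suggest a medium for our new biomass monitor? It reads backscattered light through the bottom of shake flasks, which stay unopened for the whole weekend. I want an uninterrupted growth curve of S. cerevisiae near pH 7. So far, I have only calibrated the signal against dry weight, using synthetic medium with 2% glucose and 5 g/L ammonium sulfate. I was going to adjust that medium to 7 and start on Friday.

Your medium will acidify as ammonium is consumed. Use ammonium-free nitrogen base with 2.5 g/L each of ammonium sulfate and urea, whose effects on pH largely cancel. Urea alone can slow growth considerably and raises pH.

Add only 16.5 mM disodium hydrogen phosphate and 1.8 mM citric acid, because doubling these produces a long lag at neutrality. Adjust to 7 and filter instead of autoclaving.

Expect to lose up to half a pH unit. Strain coverage is limited, so first check pH and growth in spare flasks beside your usual medium.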